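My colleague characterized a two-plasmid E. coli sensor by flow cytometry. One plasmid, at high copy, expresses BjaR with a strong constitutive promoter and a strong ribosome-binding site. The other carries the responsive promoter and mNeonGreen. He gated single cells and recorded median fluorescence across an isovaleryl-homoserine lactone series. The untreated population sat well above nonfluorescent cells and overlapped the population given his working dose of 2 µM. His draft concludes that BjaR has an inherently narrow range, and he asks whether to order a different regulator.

That conclusion would blame the protein for a range that may be set by its abundance. Strong transcription and translation from a high-copy plasmid can produce so much BjaR that it drives the reporter without ligand. The same oversupply can dim induced cells, pushing the two histograms together from both sides. Putting the reporter on a separate plasmid does not remove the oversupply, and tighter gating will not correct it. He should try roughly a hundredfold less BjaR translation before replacing the regulator.

First, he should run untreated cells with bjaR knocked out. A shift down to the nonfluorescent control implicates the activator. Persistent brightness calls for work on the reporter promoter or readthrough.

Second, if BjaR is responsible, he should install BBa_B0033 ahead of it. This site has nominally 1% of the strength of BBa_B0034. He should also make a weaker derivative with a poor non-canonical start codon, retain the original for reference, and use the same strongly translated reporter throughout.

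Third, he should repeat the whole series at fixed detector settings and subtract the nonfluorescent control's median. Cytometry already measures individual cells, so no division by optical density is needed. Fitting S = b + (a − b)c^h/(EC50^h + c^h) against dose c gives the off level b, on level a, half-maximal dose EC50 and Hill coefficient h. He should report both levels, since b can fall while a rises.

Finally, he should keep the design with the best S(2 µM)/b, distrusting any ratio whose off level cannot be told from autofluorescence. EC50 will climb as translation falls, but he retains 95% of the response while EC50 × 19^(1/h) stays within 2 µM. That boundary, or a ratio that no longer improves, tells him when to stop.

A tenfold or greater gain in fold induction is plausible, though its size in this two-plasmid design is something only his new curves can establish.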